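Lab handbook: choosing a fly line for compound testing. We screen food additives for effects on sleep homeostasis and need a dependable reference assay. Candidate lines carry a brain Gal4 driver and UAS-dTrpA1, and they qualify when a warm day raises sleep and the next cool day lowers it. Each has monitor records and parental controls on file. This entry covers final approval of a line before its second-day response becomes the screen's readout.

1. Build the line and its parental controls with and without tsh-Gal80, which represses Gal4 in the ventral nerve cord. Cord neurons may cause the second-day drop even when brain neurons induce sleep, so an unchecked screen could select compounds unrelated to homeostasis.
2. Image GFP in brain and cord at fixed settings. The test is interpretable only if cord signal disappears and target labelling remains.
3. Record all genotypes together on vehicle food through a 22°C baseline, 24 hours at 29°C and a full recovery day. Use the screen's sex and lighting, since both affect the response.
4. Score each phase as (experimental sleep − its baseline) − (control sleep − its baseline). Test Gal80's effect on each score, because lost significance alone proves nothing.
5. Reject the readout if comparable induction survives without the drop, which then requires tsh-expressing cells. If both vanish, neither is attributable to the brain target alone. If both survive, approve provisionally, as homeostasis is still unproven.

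Only one driver underlies this precaution, so check each candidate individually.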